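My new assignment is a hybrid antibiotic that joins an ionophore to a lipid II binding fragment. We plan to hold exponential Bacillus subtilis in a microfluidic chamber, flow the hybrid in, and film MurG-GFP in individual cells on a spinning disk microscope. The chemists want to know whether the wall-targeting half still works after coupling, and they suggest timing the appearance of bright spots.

The ionophore half alone could give me spots. Valinomycin makes large MurG foci, as vancomycin and nisin do, and filming their arrival won't remove that ambiguity. If MurG rides along with clustering fluid domains, which I think likely, it needs no wall block to move.

I'll load GFP-MreB cells and overlay frames 30 seconds apart, counting only unclustered patches on the membrane. In the chamber, I'll check that vancomycin stops them and that valinomycin, in 300 mM KCl, doesn't. I'll credit the hybrid with wall activity only if those patches stop.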